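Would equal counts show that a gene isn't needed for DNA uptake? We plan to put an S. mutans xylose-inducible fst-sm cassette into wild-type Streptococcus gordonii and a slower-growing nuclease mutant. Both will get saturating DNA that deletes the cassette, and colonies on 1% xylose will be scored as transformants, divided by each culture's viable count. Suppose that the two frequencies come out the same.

**Best answer:** The growth difference will draw comments, but dividing by viable counts covers the unequal cell numbers.

My concern is that you equate survival with a genetic event, using a selection established in another host. Being tolerated without inducer and lethal with it is a property of construct and cell together. Where the combination fails, survivors merely reflect how many cells were plated.

Both your strains would then give similar frequencies even if the mutant took up no DNA whatever, and you would wrongly dismiss the nuclease. Equal counts alone therefore settle nothing.

In S. gordonii, expect roughly thousandfold selection with the XylR(A7T) repressor and virtually none with XylR(A7S). That single residue may make no apparent difference in S. mutans. It may alter repressor stringency, though the cause is unknown.

Identify your allele by sequencing, and compare both variants at the assay locus in both backgrounds, as the estimates come from just one strain. Plate several clones with and without xylose, and accept only a ratio of at least 1,000 with unimpaired uninduced growth. Even that leaves a background near 0.001, so run no-DNA controls, confirm cassette loss in sample colonies, and interpret only frequencies clearly above that floor.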